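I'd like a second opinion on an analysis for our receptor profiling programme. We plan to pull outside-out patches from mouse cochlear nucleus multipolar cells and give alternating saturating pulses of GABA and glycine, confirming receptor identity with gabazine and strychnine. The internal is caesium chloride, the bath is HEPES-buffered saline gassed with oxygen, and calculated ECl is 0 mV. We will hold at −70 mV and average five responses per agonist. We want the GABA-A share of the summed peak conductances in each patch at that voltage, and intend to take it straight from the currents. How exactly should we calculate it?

Each peak conductance is the peak current divided by its driving force, so taking the share straight from currents requires the two responses to reverse at the same voltage. GABA-A and glycine receptors differ somewhat in bicarbonate permeability, which could separate their reversal potentials. Your bath is HEPES-buffered and gassed with oxygen, however, so bicarbonate should be negligible and both should reverse very near 0 mV. Any junction potential is shared, and the pipette should hold chloride steady in an excised patch.

The receptors may rectify differently, but you want chord conductance at −70 mV, so nothing is being extrapolated. They also differ in unitary conductance and maximal open probability, which would matter for counting receptors but are properly part of the quantity you have defined. Series resistance error should be small with ordinary patch currents.

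Could one agonist's response be contaminated by the other receptor? Your gabazine and strychnine checks address that. Desensitisation could trim the peaks unequally, but with the usual fast application and recovery between pulses I expect little bias, and alternating the agonists spreads slow rundown across both.

I am therefore confident that the direct calculation is appropriate. Subtract the prepulse baseline from each sweep, average the five responses for each agonist, and measure the magnitude of each averaged peak. Each conductance is that magnitude divided by 70 mV, and the common factor cancels, so the GABA-A share is |I_GABA| / (|I_GABA| + |I_glycine|). For example, peaks of −140 pA for GABA and −420 pA for glycine correspond to 2 nS and 6 nS, giving a share of 0.25. Calculate that fraction separately for each patch, with no further correction.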